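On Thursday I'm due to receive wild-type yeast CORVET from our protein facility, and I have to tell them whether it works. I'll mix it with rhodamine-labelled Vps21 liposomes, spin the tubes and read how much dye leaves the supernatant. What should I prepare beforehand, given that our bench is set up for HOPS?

Dye pellets when CORVET clusters liposomes, and efficient clustering takes high PI3P in a suitable background. Our less selective HOPS can manage on low-PI3P membranes that would make good CORVET look dead.

I need 10 mol% PI3P plus, in mol%, dilinoleoyl PC (37.6), PE (18), PS (4.4) and PA (2), soy PI (18), ergosterol (8), dipalmitoyl CDP-diacylglycerol (1) and fluorescent PE (1). Extra PI3P won't rescue palmitoyl-oleoyl or PC/PE-only membranes. I'll prepare the whole mixture and base my verdict on signal above both buffer-only and Vps21-free controls.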